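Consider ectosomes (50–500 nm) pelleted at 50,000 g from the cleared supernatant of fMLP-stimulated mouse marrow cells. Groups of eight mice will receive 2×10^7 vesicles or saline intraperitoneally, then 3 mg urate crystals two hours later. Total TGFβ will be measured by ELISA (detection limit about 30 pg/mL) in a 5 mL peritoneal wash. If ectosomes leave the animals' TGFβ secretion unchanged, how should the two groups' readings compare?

The TGFβ in your wash could come from the recipient mouse or from the injection itself, so it is worth following the injected material first. Marrow cells, including megakaryocytes and accompanying platelets, contain TGFβ. Most of the soluble cytokine stays in the discarded supernatant at 50,000 g, but some latent protein could travel with the vesicles. Acid activation for a total TGFβ assay would make that cargo detectable, and the ELISA could not tell donor from recipient.

The question is how much could arrive. Your detection limit in 5 mL corresponds to 150 pg, or roughly 4×10^9 molecules of the 25 kDa dimer. Each of the 2×10^7 vesicles would have to deliver about 180 molecules just to reach that limit, with perfect recovery. As a rough estimate, a 200 nm vesicle holds a femtogram of protein, making the dose about 20 ng. Mature TGFβ would then have to be nearly 1% of the protein, and its latent complex several percent, which is implausible for these vesicles. Larger vesicles hold more but should be a minority. I am taking your count as the true particle number, since a method that missed most small vesicles would understate the dose.

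After injection, that cargo has at least two hours to be taken up by macrophages, stick to surfaces or drain into lymphatics. Anything cell-associated is then left behind when you clear the wash. A realistic contribution is therefore a few pg/mL or less. Meanwhile, both groups contribute their own TGFβ from resident cells and the urate-induced exudate, and it passes through the same washing and activation steps.

If the animals' secretion is unchanged, I expect the two groups to read essentially the same. Vesicle cargo at this dose should not produce a measurable rise.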